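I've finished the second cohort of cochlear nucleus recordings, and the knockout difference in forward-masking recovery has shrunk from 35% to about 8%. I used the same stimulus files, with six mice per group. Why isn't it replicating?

My best bet is that the first cohort overestimated the effect. With six mice per group, 35% and 8% can both come from a modest true difference. Fit both cohorts together, with mouse as a random effect, and examine the genotype-by-cohort interaction and confidence intervals.

If the cohorts really disagree, see which genotype moved. Check the mix of unit types first, since primary-like, chopper and onset units recover differently, and compare within type. Then check thresholds and speaker calibration, because identical files don't guarantee the same masker level above threshold. Age and anaesthetic depth are also worth matching.

If those agree, report both cohorts with the pooled estimate. Size any third cohort for an effect of about 15%, run it blind, and fix the recovery measure beforehand.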